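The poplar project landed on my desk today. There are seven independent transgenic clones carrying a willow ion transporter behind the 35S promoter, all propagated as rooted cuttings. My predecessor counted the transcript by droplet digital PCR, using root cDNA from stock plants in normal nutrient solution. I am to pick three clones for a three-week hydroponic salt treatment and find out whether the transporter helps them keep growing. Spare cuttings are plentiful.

These counts may be precise, but I need to know how much transcript the roots contain while they sit in salt. Stress can change promoter activity and RNA stability, even with 35S. A clone that leads in the stock tank could lose much of its transcript during treatment and make a useful transporter look useless. The evidence for this is narrow, and I don't know whether it applies to our construct, so I will measure it.

1. I will put all seven clones and untransformed poplar into both normal and salted solution, with at least three independent root pools per clone, condition and harvest.
2. I will match the growth assay's dose and cutting age, harvesting early and late in the three weeks. Since salt slows development, I will also compare same-stage cuttings after 24 hours of salt or mock treatment.
3. Digital PCR gives concentrations, so I will calculate expression as transgene copies divided by the geometric mean of reference copies. The references must be stable in salt.
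4. For each clone, retention is expression in salt divided by expression in control. Near one means stable, and a drop must stand out from the variation among pools.
5. I will choose the three clones with the highest expression in salt and report retention beside their growth. This is the decision that matters most.

A fall in a single clone suggests its insertion site, and I would use another. A fall across clones points to the construct and would make a lack of tolerance inconclusive. I would then test an unrelated reporter with the same promoter and terminator. If that held steady, I would look for sites complementary to poplar's stress-induced microRNAs, disrupt them with synonymous changes, and compare new clones, originals and untransformed plants in both solutions. I won't recode anything unless I see a drop.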